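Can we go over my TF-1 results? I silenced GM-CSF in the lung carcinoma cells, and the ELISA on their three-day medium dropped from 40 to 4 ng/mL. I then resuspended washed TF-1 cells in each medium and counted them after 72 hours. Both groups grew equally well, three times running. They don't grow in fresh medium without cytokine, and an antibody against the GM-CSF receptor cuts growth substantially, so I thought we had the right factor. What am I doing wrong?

Probably nothing, apart from using the medium too concentrated. TF-1 cells typically respond half-maximally at around 0.1 ng/mL GM-CSF and are routinely maintained in about 2 ng/mL, so your remaining 4 ng/mL is still a full dose. The antibody result suggests you do have the right factor.

For the next run:

- Dilute both media in threefold steps from neat to about 1:6,500 in fresh complete medium.
- Include a recombinant GM-CSF curve from 0.003 to 10 ng/mL, and wells without cytokine.
- Wash the cells three times, rest them overnight without cytokine, and seed about 10,000 per well in a 96-well plate. Read at 72 hours, using an ATP or resazurin assay to spare yourself the counting.

You should need roughly ten times more knockdown medium for the same growth. I'd expect good separation near 1:100, which compares 0.4 with 0.04 ng/mL. Restoring GM-CSF to the control level at that dilution should rescue growth.

If the shift is much smaller, another cytokine may be helping, such as IL-6, which many lung lines secrete and TF-1 cells respond to. Repeat the receptor block on diluted medium and see whether anti-IL-6 removes the remaining growth. To see a difference in neat medium, you would probably need a knockout.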